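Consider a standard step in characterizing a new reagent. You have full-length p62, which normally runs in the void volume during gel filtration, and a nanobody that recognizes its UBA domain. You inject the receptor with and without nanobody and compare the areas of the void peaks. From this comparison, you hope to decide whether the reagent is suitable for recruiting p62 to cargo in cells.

A hasty report would call a shrinking void peak precipitation, when the protein may simply be farther down the trace. Binding at UBA can take p62 oligomers apart even though PB1 is untouched. So add saturating nanobody, collect through the free-binder peak, and compare with an oligomerization-defective PB1 mutant. Full-length p62 reappearing near that mutant points to disassembly, which you should confirm by electron microscopy. Only one nanobody underlies this warning, and yours may differ. If it does disrupt assembly, plan for a degrader that may work only where the cargo itself is densely packed.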